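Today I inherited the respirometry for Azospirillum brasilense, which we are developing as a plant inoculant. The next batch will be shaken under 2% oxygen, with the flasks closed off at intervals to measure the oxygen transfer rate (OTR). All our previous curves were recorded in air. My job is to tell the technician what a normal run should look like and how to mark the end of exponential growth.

I shouldn't hand over an air curve with its crisp corner. The same uptake takes about ten times the fraction of headspace oxygen at 2%. Losses during closures, plus a downward drift as demand rises, will reduce the driving force and probably help smear the transition over hours. I'll draw a broad shoulder and ask the technician to mark where ln(OTR) against time stops being straight, since waiting for the plateau would be too late. I'm extrapolating from sparse methanotroph evidence, so we'll check the first run's shape against its headspace trace.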